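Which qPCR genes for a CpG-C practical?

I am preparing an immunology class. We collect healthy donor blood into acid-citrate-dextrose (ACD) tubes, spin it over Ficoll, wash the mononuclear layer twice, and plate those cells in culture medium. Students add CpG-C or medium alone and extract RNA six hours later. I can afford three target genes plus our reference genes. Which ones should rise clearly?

Most people would pick interferon-stimulated genes, and that is right here. Order primers for IFIT1, ISG15, and MX1.

That choice can fail in six-hour ACD whole-blood cultures, where the oligonucleotides CpG-C and ORN-8L tend to induce IL-1/NF-κB genes with little interferon, although the small molecules R837 and R848 still induce it. Your Ficoll step and washes give you isolated mononuclear cells, in which CpG-C does induce interferon.

Compare each well with that donor's medium control, counting a twofold rise as induction. Findings vary between labs, particularly in blood, so rehearse once before class.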